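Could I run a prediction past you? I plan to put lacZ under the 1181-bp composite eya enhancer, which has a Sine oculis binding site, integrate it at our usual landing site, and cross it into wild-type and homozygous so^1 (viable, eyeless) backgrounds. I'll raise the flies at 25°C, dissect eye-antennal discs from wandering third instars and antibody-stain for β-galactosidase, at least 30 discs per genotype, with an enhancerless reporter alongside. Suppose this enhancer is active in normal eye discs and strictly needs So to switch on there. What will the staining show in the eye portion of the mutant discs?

My first question is whether so^1 really removes So from this tissue. It is a regulatory allele, viable because expression elsewhere is spared, so I can imagine residual protein activating the reporter. But that would require enough So in the eye primordium itself, and this lesion essentially abolishes expression there, which is why the flies are eyeless. So made in other tissues cannot help, because it acts within the cells that make it. I also don't expect lingering β-galactosidase from an earlier stage, since an enhancer that strictly needs So should never have switched on appreciably.

I next think about the tissue itself. By wandering third instar, the mutant eye field is much reduced by cell death and lacks differentiating photoreceptors. That won't create a signal, but it means a blank disc could also reflect loss of the expressing cells, so I'd counterstain to identify what remains.

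Given your assumption, I expect little or no β-galactosidase in the shrunken eye portion of the mutant discs, comparable to the enhancerless control, against clear staining in wild type. That would be consistent with So dependence, although showing that So acts directly would require mutating its binding site and testing the reporter in normal discs.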